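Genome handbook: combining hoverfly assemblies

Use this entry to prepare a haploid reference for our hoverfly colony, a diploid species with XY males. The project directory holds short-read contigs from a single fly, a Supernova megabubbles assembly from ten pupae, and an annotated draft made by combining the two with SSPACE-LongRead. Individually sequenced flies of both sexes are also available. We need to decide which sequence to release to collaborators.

1. Replace the guide, as this matters most. Sequence one fly, export with pseudohap2, and use one of the resulting files. Megabubbles output includes both haplotypes, and scaffolding can import them however clean the contigs are. Expect false duplication of many or most complete BUSCOs in the existing draft. Simply re-exporting pooled data is unproven.

2. Screen the replacement for duplicated BUSCOs, regions at half depth and excessive length, because a pseudo-haplotype can retain allelic copies. If it does, run Purge Haplotigs and screen again before scaffolding.

3. Judge length against a k-mer estimate from one fly, omitting scaffolds below 250 bp. Pooled reads can inflate the estimate, and flow cytometry counts repeats that never assembled, so neither validates a build.

4. Score every input, intermediate and product with BUSCO. The severity is poorly established across pipelines, and this shows where your own copies arise. A strong predominance of pairs suggests haplotypes.

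5. Score the predicted proteins too, using one isoform per locus, because genome mode can understate redundancy in the annotation.

6. Test whether the duplicates are real. Group BUSCOs by their single-copy or duplicated status in the draft. Align raw reads to a nonredundant assembly and obtain mean depth per gene, with and without MAPQ 0 alignments, so that ambiguous placement cannot decide the answer.

7. Calculate R = median depth of the duplicated group / median depth of the single-copy group, and compare the distributions with a one-sided Kolmogorov-Smirnov test. Two real loci collapsed together give R near two, while artifacts give R near one.

8. Check that X-linked depth is half the autosomal value in males and matches it in females. This shows that your measurements can resolve a twofold difference.

9. Release the rebuilt assembly once it passes, preserving duplicates that depth supports, since these may be true paralogs.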